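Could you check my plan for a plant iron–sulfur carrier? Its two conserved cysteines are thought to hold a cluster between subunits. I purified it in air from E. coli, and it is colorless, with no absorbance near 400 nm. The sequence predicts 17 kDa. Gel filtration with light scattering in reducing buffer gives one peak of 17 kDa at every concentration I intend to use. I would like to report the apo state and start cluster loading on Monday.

Your measured mass is that of a single chain. Colorless preparations mislead when they run as dimers, because a stray metal such as zinc can join two subunits through their cluster cysteines. Those need strong chelation, a cysteine mutant and cluster add-back before the apo state is assigned. Nothing is joining your subunits, so there is no bridge to investigate. Report the cluster-free protein as monomeric over the concentrations tested. Go ahead with anaerobic loading on Monday, then rerun the column to see whether a colored dimer forms.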